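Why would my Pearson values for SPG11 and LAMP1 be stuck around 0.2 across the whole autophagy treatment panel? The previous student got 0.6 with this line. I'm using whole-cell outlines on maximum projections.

My best bet is the analysis. Maximum projections merge signals from different depths, and whole-cell outlines include nuclear background and diffuse SPG11, which can swamp a small lysosomal pool. Reanalyse ten cells using single planes, background subtraction and a cytoplasmic mask excluding the nucleus.

The quickest discriminator is to run the previous student's raw images through your current pipeline. If they drop to 0.2, it's the method, so recover their masks and thresholds. If they stay near 0.6, look at your images.

There, suspect weak or nonspecific SPG11 signal first, since noise stays flat across treatments. Match their fixation and antibody lot and check against a knockdown, or, if SPG11 is tagged, thaw an early vial and stain for the tag. Next, check channel alignment with multicolour beads. Finally, confirm that the treatments worked by loss of phospho-S6K, comparing fed cells with one to two hours of amino acid and serum starvation, which should increase recruitment.

If your panel relies on Torin1 or rapamycin, low values may be real. Both lower phospho-S6K too, but can drive SPG11 off lysosomes, possibly by trapping mTORC1 there. Check whether the 0.6 came from starved cells.

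Include a LAMP1 and LAMP2 co-stain to show the best correlation your setup can deliver. If Pearson stays low despite visible puncta, measure SPG11 intensity inside a LAMP1 mask relative to nearby cytoplasm, which tests recruitment more directly.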